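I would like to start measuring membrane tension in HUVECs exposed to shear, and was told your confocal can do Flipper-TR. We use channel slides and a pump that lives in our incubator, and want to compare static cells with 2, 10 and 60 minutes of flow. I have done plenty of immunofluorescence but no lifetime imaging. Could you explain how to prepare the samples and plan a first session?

Plan to bring the pump to the microscope and image during flow if you can. Tension can change within the time it takes to carry a slide over. This also lets one slide supply the baseline and all three time points. The probe reports lipid packing through its fluorescence lifetime, with longer lifetimes generally indicating higher tension.

Seed HUVECs in coated, coverslip-bottomed channels so they are confluent on the day, and bring four slides plus a spare. Equilibrate the medium and tubing in the incubator overnight to limit bubbles. Dissolve the probe to 1 mM in anhydrous DMSO, then stain at 1 µM for 15 to 30 minutes at 37 °C just before imaging. Keep it in the circulating medium so it doesn't wash out, using small reservoirs to save probe. Serum reduces labelling, so keep it low and identical throughout.

Book about three hours, with the stage prewarmed and either CO2 or HEPES buffering, since temperature itself shifts the lifetime. The usual settings are pulsed excitation near 485 nm at 20 MHz and detection at 575 to 625 nm. Use low power and accumulate for roughly 20 to 60 seconds, aiming for 10,000 photons per region. For analysis, select the cell borders, fit two exponentials and report the longer lifetime, typically around 4.5 to 5.5 ns.

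Use the first slide to settle the settings, then flush in medium diluted by half with water, which should raise the lifetime by a few tenths of a nanosecond. On the second, record several baseline fields, start your usual shear (10 dyn/cm² is common), and take one field at 2 minutes and several at 10 and 60. Recheck focus as soon as flow starts. Give the third the same schedule without flow.

If the pump can't move, a borrowed syringe or peristaltic pump will cover the early points. Or try one fixed slide per time point, since lifetime differences can survive fixation. Stain alive before shear, add 4% paraformaldehyde the moment flow stops, leave for 15 minutes at room temperature and rinse twice. Don't permeabilise, and image that day against identically fixed static slides. This is unproven for sheared HUVECs, so first check that cells fixed while hypotonically swollen read higher than fixed isotonic ones.

Once it works, repeat with three independent cultures, bearing in mind that shear can also change lipid order and composition.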